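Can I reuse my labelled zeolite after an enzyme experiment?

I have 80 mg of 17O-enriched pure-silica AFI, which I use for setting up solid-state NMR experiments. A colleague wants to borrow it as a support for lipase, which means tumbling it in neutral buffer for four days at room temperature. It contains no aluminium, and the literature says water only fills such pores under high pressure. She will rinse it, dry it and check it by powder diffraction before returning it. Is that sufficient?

Give her unlabelled AFI and keep yours dry. The pores do not have to fill for oxygen to exchange. A little water gets in, probably clustering at defects, and Si–O–Si bonds open and close again within hours. Your 17O can leave for the buffer while the diffraction pattern stays perfect.

AFI is known to exchange, though I cannot give you a dependable figure for it, particularly in buffer. For other pure-silica frameworks, expect roughly a tenth to a half of the oxygen to be replaced during a week of stirring.

If she must use yours, put a small portion through the same four days, tumbling and drying first, leaving out the enzyme. Compare its short-flip-angle 17O MAS area per milligram with that of untouched powder. The ratio is approximately 1 − f, where f is the exchanged fraction, give or take several percentage points. You will need 1/(1 − f)² times the scans afterwards, so losing half means four times as many. Recalibrate the returned powder before using it as an intensity reference.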